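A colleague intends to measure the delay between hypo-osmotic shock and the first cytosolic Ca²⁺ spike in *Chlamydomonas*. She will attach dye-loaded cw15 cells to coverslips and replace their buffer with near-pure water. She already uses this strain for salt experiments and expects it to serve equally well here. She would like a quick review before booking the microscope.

She should change strains, or she will have no delays to measure. Despite its sensitivity to salt, wall-deficient cw15 does not detectably spike under this shock, and neither does CC3395. About half or more of walled cells do. The revised plan should use CC1021 or CC125, perfused with deionized water containing 50 µM CaCl₂. Because the spikes are small, she needs Oregon Green/Texas Red ratios with a signal-to-noise ratio of 10 or better. After smoothing and baseline correction, she should time the first rise exceeding 3% for multiple frames.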